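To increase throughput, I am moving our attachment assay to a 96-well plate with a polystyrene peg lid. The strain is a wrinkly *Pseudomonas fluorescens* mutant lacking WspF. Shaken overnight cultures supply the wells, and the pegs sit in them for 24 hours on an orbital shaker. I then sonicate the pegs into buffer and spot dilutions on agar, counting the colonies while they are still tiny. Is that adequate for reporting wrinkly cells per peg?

Spread both the dispersed inoculum and the peg harvest on full plates, and grow the colonies until you can distinguish smooth from wrinkly beside the ancestor. Tiny colonies conceal the difference. Smooth derivatives can become common within your two growth steps, and sticking to a peg does not prove that a cell is wrinkly. Allow for perhaps a third, although this is unverified for pegs. Record f = smooth / (smooth + wrinkly) for both samples in every replicate, and multiply each peg's total by (1 − f), using its harvest value, to obtain the wrinkly count.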